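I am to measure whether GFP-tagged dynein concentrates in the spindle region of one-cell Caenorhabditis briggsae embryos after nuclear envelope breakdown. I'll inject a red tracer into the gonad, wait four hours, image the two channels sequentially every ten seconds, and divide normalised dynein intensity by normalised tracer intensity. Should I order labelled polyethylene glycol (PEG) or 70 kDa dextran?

Bleed-through is the obvious concern, but sequential imaging should keep that small. What bothers me more is that my only definition of "no enrichment" is a foreign substance. If a reference produces some of the signal under study, correcting for it removes real effect too. Geochemists meet this when they subtract the extraction yield of freshly crushed rock from that of weathered rock. The fresh material can yield more, probably because crushing exposes reactive surfaces, so the estimate of weathering products goes negative.

My tracer is the fresh rock. If it gathers in the spindle region, I'll underestimate dynein and might call its entry passive.

In C. elegans, dextran does gather there, with similar timing across sizes, whereas PEG doesn't. Nobody knows why, so for C. briggsae this is a suspicion, but enough to choose by chemistry before size. I'll order nonreactive rhodamine-PEG, trying 20–40 kDa, and image it alone first. It should stay outside intact pronuclei, then settle at a spindle-to-cytoplasm ratio near one, like free GFP in separate embryos. If it climbs clearly higher, I'll change the dye or polymer.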